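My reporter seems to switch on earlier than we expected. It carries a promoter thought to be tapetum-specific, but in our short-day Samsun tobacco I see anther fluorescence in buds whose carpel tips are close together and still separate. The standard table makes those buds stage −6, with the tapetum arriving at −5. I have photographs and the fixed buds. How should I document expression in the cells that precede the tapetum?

Those anthers may already have a tapetum. Tobacco carpels close so slowly that, under short days, the inner tapetum can appear about two days before fusion, despite the table's ordering.

Section each photographed bud and score carpel fusion, inner tapetum and outer tapetum independently. Measure pistil length, using sections below 3 mm, and plot the scores and fluorescence against it. Claim earlier expression only if fluorescent anthers lack both tapetal layers. The two-day estimate comes from a single cultivar, so your sections must establish the order in Samsun.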